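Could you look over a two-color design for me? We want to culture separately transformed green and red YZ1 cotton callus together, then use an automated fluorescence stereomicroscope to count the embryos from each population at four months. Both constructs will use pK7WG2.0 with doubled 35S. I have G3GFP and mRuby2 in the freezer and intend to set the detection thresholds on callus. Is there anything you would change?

I would replace both proteins, because your software could miss embryos of either color. G3GFP is strong in callus but pale by the time you will be counting. mRuby2 starts fairly weak and is barely detectable in embryos. You can keep the promoter, which drives other reporters strongly at that stage.

1. Make the green construct with Clover or sfGFP, both of which hold their brightness in embryos.
2. Make the red one with tdTomato. mCherry also works, but tdTomato is brighter, and its doubled size is of little concern when it is not fused to anything.
3. Keep several independent lines of each color, so that your counts do not depend on one transformant.
4. Grow some of each line unmixed, along with empty-vector tissue. At four months, image embryos of matching stage at fixed settings below saturation, and subtract the empty-vector signal in each channel.

Set your thresholds on those unmixed embryos, then apply them unchanged to the mixed plates.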